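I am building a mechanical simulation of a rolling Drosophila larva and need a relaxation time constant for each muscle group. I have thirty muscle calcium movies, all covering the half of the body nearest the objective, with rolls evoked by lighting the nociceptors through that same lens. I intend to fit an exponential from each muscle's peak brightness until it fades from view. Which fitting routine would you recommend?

These movies arise from larvae rolling toward their nociceptive input, so about four fifths probably show the facing muscles contracting into the bend. The fading there reflects muscles blurring together, and fitting it would give your simulation false constants.

Sort the movies by visible phase first, and fit only muscles lengthening out of the bend. Expect five or six suitable movies, but count them, since that proportion rests on one preparation. For more, allow about six rolls apiece, or trigger the downstream Goro command neurons, which can expose both phases.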